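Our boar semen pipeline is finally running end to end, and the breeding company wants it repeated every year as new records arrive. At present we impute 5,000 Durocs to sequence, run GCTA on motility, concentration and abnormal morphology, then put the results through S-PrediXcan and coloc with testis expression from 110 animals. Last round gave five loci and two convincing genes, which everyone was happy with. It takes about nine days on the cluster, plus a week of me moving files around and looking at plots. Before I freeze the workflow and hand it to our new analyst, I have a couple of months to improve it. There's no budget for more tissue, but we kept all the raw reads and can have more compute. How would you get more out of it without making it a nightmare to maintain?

I'd add splicing and recessive tests, which can find what your current workflow misses.

1. Automate first with Nextflow or Snakemake, pinned containers and one plot report. Keep last round's results as the test case.

2. Realign the testis reads with STAR and WASP filtering, run LeafCutter, and build splicing models for S-PrediXcan and coloc. This only needs doing once.

3. Add dominance and recessive scans, since additive tests can miss fertility defects. Flag hits resting on fewer than about ten homozygotes. Where recessive peaks are stronger, give S-PrediXcan and coloc the better of each variant's two recessive codings, signed to the alternate allele. Dosage weights can still tag the same haplotype, but gene P values are approximate, so check inflation away from peaks and require PP.H4 above 0.8.

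4. Annotate candidate variants with VEP to catch coding causes.

Each year, impute only new boars against a fixed reference and rerun the associations. Reserve the last two weeks for your analyst to run it unaided.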